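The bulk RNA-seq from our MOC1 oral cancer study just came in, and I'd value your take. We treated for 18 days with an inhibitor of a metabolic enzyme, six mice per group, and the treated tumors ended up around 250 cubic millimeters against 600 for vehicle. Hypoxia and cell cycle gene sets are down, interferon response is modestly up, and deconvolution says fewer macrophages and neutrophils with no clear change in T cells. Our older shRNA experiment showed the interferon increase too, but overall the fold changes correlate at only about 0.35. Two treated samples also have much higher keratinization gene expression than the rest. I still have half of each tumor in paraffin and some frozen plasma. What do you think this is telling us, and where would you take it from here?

My best guess is reduced proliferation with a myeloid shift, but smaller tumors alone could explain less hypoxia and fewer myeloid cells. Unlike shRNA, the drug also reaches leukocytes and their precursors and could deplete them, though this varies by compound and needs checking. Interferon is your strongest on-target lead, and 0.35 is unsurprising for drug versus knockdown.

Start with H&E on all twelve. The keratinized pair could contain overlying skin or show real squamous differentiation, so check them and rerun the analysis without them.

Then stain for Ki67, cleaved caspase-3, CA9, CD45, F4/80, Ly6G, CD8 and phospho-STAT1, scoring viable tumor only. Deconvolution can miss sparse T cells. Measure the enzyme's substrate and product in plasma for evidence of target engagement.

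Next, harvest five or six mice per group after three to five days of dosing, before sizes diverge. Count CD45+ cells per milligram and, if they fall, check blood and spleen for systemic loss. If interferon rises early, test immune dependence with CD8 depletion or IFNAR1 blockade, for both drug and knockdown.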